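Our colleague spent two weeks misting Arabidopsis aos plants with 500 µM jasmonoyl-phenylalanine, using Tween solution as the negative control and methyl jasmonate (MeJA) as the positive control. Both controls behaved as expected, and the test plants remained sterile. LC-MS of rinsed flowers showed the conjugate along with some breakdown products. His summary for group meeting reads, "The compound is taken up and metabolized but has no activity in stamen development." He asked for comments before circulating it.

The summary should say that activity is unresolved. Run on jasmonoyl-isoleucine (JA-Ile), this protocol would very likely declare the natural hormone inactive too. MeJA restores seed set far more readily than either free jasmonic acid or sprayed JA-Ile, so it is too easy a positive control.

The metabolites do not close the gap. They could have formed in sepals or in flowers past the responsive stage. Treated aos flowers can even hold roughly normal amounts of JA-Ile and remain sterile.

He should repeat the two weeks of daily treatment with vehicle, separately housed 440 µM MeJA, and 500 µM JA-Ile, using at least six plants apiece. This check matters because experience with formulations is limited. If JA-Ile fails, he can explore dosing inside buds, or ask the narrower question of receptor binding with COI1 and several JAZ proteins.

Sterility with his compound becomes meaningful only beside reproducible rescue by identically applied JA-Ile. That final comparison should include aos gh3.10 jar1, so that conversion to JA-Ile is not mistaken for direct activity.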